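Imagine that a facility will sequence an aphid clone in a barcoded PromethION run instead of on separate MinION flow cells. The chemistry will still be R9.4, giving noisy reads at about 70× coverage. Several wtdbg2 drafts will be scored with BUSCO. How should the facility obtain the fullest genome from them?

Let A and B be the genes recovered by the better and weaker of two runs, one using ordinary and one homopolymer-compressed k-mers. These sets can differ, as is known for one aphid clone. Together they contain |A| + |B − A| genes, where B − A holds those found only in B. Totals cannot determine that term, and the same logic applies to joins. Measure both for this clone by comparing identifiers and aligning contigs. If the additions are real, merge the drafts. Accept the merge only if it beats the best single assembly after identical polishing, with low duplication and verified joins.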